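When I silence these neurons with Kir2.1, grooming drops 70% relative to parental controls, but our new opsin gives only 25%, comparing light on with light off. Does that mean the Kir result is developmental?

No. A developmental effect is possible, but my first bet is that the opsin silences less completely. The percentages also use different baselines, so first compare absolute grooming in both experiments with matched parental controls.

1. Inhibition may be weak or fade during illumination. Run an intensity series and examine the first few seconds separately. Assuming these are flies, feed 0.4 to 1 mM all-trans retinal for three to five days in darkness. If suppression grows with intensity or opsin dosage, you were underdosing.
2. The on/off comparison may hide part of the effect. Stray light or incomplete recovery can lower the off baseline, and light itself can change grooming. Film under infrared and illuminate the controls identically. If shielded, never-lit flies still groom less than both parental controls, try fewer UAS repeats, since some opsins with trafficking and ER-export signals can impair behavior before activation when strongly expressed.
3. The opsin may suit these cells poorly. Chloride channels can inhibit weakly or even excite terminals, in which case a potassium channel such as HcKCR1 is worth trying, starting with its established 20xUAS lines.
4. Chronic Kir2.1 may alter development or cell health, so check cell counts and projections.

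The direct test is to restrict Kir2.1 to adults with tub-GAL80ts. Rear at 18°C, shift adults to 30°C for two to three days, and test at your usual temperature alongside shifted parental controls and unshifted siblings. If grooming still falls about 70%, you don't need a developmental explanation. A smaller effect supports one only if Kir is well expressed.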